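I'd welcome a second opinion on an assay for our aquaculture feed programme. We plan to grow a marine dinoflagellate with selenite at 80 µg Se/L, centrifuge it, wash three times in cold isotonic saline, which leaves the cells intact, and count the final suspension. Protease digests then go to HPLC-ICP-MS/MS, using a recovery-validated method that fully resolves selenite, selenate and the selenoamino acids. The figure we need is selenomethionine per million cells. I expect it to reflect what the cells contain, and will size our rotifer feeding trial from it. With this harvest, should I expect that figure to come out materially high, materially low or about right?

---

The first place you could lose material is the centrifuge, since some cells will leave with each supernatant. You count the final suspension, though, so those cells disappear from both the selenomethionine total and the denominator. Preferential loss of small cells could shift the average, but only slightly in a single species that pelleted reasonably well.

The washes need more thought, because an intact cell can still release small solutes when chilled or moved out of seawater. That would worry me if you were measuring an osmolyte or the free amino acid pool. Selenomethionine, however, is incorporated into protein in place of methionine, and I would expect most of it to be there. Protein stays inside intact cells, so leakage should cost you little. Any volatile selenium that escapes is in other compounds, which you aren't trying to count.

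Could something come along and inflate the figure? Residual medium and selenite stuck to cell surfaces would raise total selenium, but your chromatography separates selenite from selenomethionine, and elemental selenium would not appear in that peak either. Bacteria, if present, can make selenomethionine, but repeated pelleting at speeds suited to algae tends to leave free bacteria behind, and attached ones should be a small share of the biomass in a healthy culture.

That leaves the digest, where incomplete release from walled cells or oxidation to the selenoxide would give a low reading. Those are the losses your recovery validation addresses, and a cold saline harvest gives me no reason to think they would worsen.

I would expect selenomethionine per million cells to come out about right, and I am fairly confident of that. Go ahead with the harvest as planned and size the rotifer trial from the result.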